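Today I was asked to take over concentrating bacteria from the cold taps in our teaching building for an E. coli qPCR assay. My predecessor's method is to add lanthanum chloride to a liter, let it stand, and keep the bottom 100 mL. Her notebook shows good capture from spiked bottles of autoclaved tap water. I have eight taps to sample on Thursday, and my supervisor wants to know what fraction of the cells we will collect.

Her figures cannot answer that, because my samples won't be autoclaved. In fresh tap water, lanthanum alone may concentrate nothing. Too little alkalinity is the suspected cause, and moving the pH between 7 and 9 is no cure. The change that matters is adding sodium bicarbonate first.

I will dissolve 1.68 g in each liter (20 mM), then add 2 mL of 100 mM lanthanum chloride (0.2 mM). After 20 minutes of mixing and 60 of settling, I will remove the top 90%, save some of it, and homogenize the floc.

The evidence for this is limited and capture differs among species, so before Thursday I will run replicates of fresh water spiked with E. coli at 0, 10 and 20 mM bicarbonate. With C as target concentration and V as volume, efficiency (%) is 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant).

Since I keep a tenth of the volume, about 10% means failure, however convincing the flocs look. I am aiming above 60%. If capture stays poor, I will use membrane filtration.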